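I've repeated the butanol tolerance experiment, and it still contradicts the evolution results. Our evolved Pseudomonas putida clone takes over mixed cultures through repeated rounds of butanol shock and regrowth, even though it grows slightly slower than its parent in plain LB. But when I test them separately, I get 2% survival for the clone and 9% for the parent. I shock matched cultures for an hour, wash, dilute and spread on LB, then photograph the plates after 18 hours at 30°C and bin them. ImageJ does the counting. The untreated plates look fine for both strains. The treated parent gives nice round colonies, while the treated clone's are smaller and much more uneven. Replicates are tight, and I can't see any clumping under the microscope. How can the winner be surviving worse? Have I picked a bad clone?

Your clone is probably fine, and I suspect you're counting too early. Small, uneven colonies that appear only after treatment suggest survivors are restarting growth at different times, so many could be invisible at 18 hours. A strain that recovers more slowly can then look worse even if more of its cells survive. That bias would give tight replicates too.

These are the possibilities, likeliest first:

1. Late or small colonies are being missed. Check your existing photographs for pinpoints below ImageJ's size cutoff. Then repeat, keeping the plates at 30°C, bagged against drying. Count at 18 hours and then daily until neither strain has added colonies for two days. Allow five days or so, though yours may finish sooner. Aim for 30 to 100 final colonies so early ones don't hide latecomers. Compare survival using the plateau counts, and record recovery time separately.

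2. The assay differs from the selection. Washing and plating can kill injured cells that would recover in broth, and growth phase strongly affects tolerance. Match the evolution protocol's culture age, butanol dose and handling. Compare plain LB agar, LB agar with 0.1% sodium pyruvate to relieve oxidative stress, and a most probable number series in broth. Higher counts with either alternative point to a recovery problem.

3. The advantage lies in regrowth or requires the mixture. The clone might grow better in carried-over butanol, for example. Mix the strains 1:1 and measure their ratio before the shock, after it and after regrowth, using a neutral marker and fully developed plates. This shows where the clone gains.

Start with the longer incubation, since it costs almost nothing. The clone's count needs to rise about 4.5-fold relative to the parent's just to draw level, and further to explain the takeover by survival alone. If it falls short once both counts have plateaued, move on to the other two tests.

I'd only suspect the isolate if it loses that competition when revived from your frozen stock. In that case, test several more from the evolved population.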